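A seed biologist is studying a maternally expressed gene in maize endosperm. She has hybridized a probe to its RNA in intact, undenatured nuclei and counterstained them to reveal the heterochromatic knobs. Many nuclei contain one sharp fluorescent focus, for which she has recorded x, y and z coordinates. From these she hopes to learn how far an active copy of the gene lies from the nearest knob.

Begin with what produces the signal. A gene at position g makes RNA, and the probe reveals a position r where that RNA is concentrated. Thus r = g + s, where s is a displacement. For transcripts still attached to the gene, s is nearly zero. For transcripts collecting elsewhere, it can reach micrometres.

Using the focus as the gene assumes that s is negligible. Yet either case can give a bright, reproducible spot, and one equation cannot determine two unknowns. Nor can we subtract a correction or trust averaging, because the direction of s is unknown. Her present coordinates therefore locate only RNA.

It follows that g must be observed in the same nucleus, by DNA FISH. That requires denaturation, which the RNA signal must survive. Hence she should first hybridize a biotinylated probe to RNA in undenatured, 3D-preserved material and develop it with tyramide. An RNase control confirms that the signal comes from RNA. She then permeabilizes briefly, denatures, adds a locus probe in another colour and collects confocal stacks, scoring nuclei with every copy visible, which means three in triploid endosperm.

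The distance from the focus centre to the nearest locus centre, in micrometres, is

d = √(Δx² + Δy² + Δz²).

Resolution makes d nonzero even at a true transcription site, so she needs a cutoff, such as three z-steps, or 0.9 µm at 0.3 µm spacing. A transcript known to remain at its gene should pass it. She reports the distribution of d and the fraction passing, treating nuclei with several foci separately.

If foci consistently pass, RNA identifies the active copy, and its DNA signal supplies the distance to the knob. If many fail, even the nearest copy may not be the source. She then needs a validated transcript from a tightly linked gene with independently established imprinting.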